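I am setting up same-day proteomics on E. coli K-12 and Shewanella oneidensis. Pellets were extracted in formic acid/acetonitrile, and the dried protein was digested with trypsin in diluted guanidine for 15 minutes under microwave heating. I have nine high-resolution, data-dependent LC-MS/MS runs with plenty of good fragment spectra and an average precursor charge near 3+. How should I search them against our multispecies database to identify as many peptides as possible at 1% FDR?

The detail that stands out is your 15 minutes of hot digestion in guanidine. After that treatment, heavily miscleaved peptides can be the majority, and an average charge near 3+ does not rule this out. A default search with two missed cleavages never considers their sequences, however good the spectra are. Allowing five typically yields about two and a half times as many peptides. Settling for three can still cost you about a third.

First, look at the raw precursors. Calculate M = z × (m/z − 1.0073) for everything that was fragmented, and draw a histogram. Include unidentified spectra, because a restricted search cannot display the long peptides it excludes. A conventional digest has more than four-fifths of its precursors below 3,000 Da, whereas yours may have only half or fewer.

Second, set five missed cleavages and a maximum peptide mass of about 6,000 Da. Raise the length and charge limits to cover your precursors, or those filters will discard the same candidates.

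Third, search representative runs from both species at limits of two, three, four and five. Hold the database, the 1% FDR and all other settings constant. If peptide counts are still climbing at five, try six and beyond. Use the smallest limit near the plateau for all nine runs. The recovered peptides should far outweigh the penalty of a larger search space.

Fourth, examine the additions. They should really carry the extra uncleaved sites and score well above decoys. Open several isotope envelopes too, since large precursors are more easily assigned the wrong charge.

Finally, take a large gain as a reason to improve the next digest. Sixty minutes at 50°C is an untested option. A cleavable surfactant may help, but keep the higher limit if you add one.

This guidance has a narrow experimental base and is untested above five, so rely on your own sweep. Protein counts may rise less than peptide counts.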